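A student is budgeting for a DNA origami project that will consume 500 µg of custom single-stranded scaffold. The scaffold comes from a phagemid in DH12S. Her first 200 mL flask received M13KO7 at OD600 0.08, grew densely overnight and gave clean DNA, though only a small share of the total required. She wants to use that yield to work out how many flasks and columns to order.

Repeat the flask, infecting the full volume near OD600 0.6, and budget from that yield.

**Why would her first figure mislead?** Output follows the number of cells initially infected, so she could order several times too much.

**Could extra helper or expanding the infected culture substitute?** Neither will do. About 3–5 phage per cell suffice, and dilution can erase production.

**What should she order?** Divide 500 µg by the new yield and round up, allowing one suitably rated column per flask. Results vary among labs, so she should first compare both preparations on a gel.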